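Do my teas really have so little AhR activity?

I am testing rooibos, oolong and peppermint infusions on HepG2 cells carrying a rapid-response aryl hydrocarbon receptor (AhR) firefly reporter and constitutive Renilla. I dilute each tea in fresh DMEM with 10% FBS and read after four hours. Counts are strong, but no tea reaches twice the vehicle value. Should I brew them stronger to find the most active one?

Best answer: Change the dosing fluid first. Even when stored dark, DMEM can push an AhR reporter a few hundred times above its level in PBS. FBS unpredictably removes anything from a third to nearly all of that signal, so you may be dividing by a large, shifting baseline.

Prepare 10% tea in warm calcium- and magnesium-free PBS, diluting further if it is toxic or saturating. Run teas, vehicle and a known agonist in solvent-matched triplicates, with and without the antagonist CH-223191 at 10 µM. Rinse yesterday's seeded cells with PBS, add 100 µL per well of a 96-well plate, and incubate for four hours at 37°C. Check attachment before lysing. Divide each firefly/Renilla ratio by the mean ratio for PBS vehicle.

Then repeat in pure adult human serum, which also has low background, using its own vehicle wells. The winner can change with the fluid, so report both rankings.

Evidence on the background's size is limited. Check yours by comparing vehicle in all three fluids, with and without antagonist, on several days.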